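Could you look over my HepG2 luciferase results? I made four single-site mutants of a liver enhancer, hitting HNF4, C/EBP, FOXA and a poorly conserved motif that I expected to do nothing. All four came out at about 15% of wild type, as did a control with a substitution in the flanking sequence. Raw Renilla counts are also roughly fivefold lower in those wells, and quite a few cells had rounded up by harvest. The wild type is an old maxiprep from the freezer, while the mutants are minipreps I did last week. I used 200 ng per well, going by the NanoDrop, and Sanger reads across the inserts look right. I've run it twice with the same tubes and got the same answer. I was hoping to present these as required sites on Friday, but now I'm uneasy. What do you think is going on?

I suspect toxic minipreps, probably from endotoxin or salt carryover. The flanking control drops too, Renilla is down and cells are rounding, so the effect follows the prep. RNA may also inflate your NanoDrop readings, leaving you with less plasmid than intended. Repeating with the same tubes can't exclude either.

Reprep all six plasmids together with an endotoxin-free kit, quantify by Qubit, and check supercoiling on a gel. Transfect alongside the old maxiprep and a wild type made with your miniprep kit. If that miniprep also drops, you have your explanation. Look for comparable Renilla counts before trusting ratios, then confirm with independent preps. If the flanking control stays low, sequence the whole plasmid for a shared backbone defect.

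Unless that's done by Friday, present the sites as unresolved.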